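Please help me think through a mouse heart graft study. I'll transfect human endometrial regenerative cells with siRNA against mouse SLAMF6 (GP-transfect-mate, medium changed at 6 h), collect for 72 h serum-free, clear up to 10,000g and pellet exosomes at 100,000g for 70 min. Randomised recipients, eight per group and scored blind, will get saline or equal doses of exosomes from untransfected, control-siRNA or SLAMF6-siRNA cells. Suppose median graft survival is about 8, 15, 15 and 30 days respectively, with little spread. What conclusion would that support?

Transfection could change the size, surface proteins or cargo of the exosomes, which would matter if untransfected cells were your only comparator. However, the control-siRNA cells undergo the same reagent exposure, RNA loading and harvest, and their exosomes give the same 15-day survival as those from untransfected cells. Whatever the procedure does to the vesicles, it has no evident effect on graft survival and cannot account for a further 15 days.

The increase from 8 to 15 days reflects protection by the exosome preparation itself. The increase from 15 to 30 days occurs at equal dose between groups differing only in siRNA sequence. With eight randomised mice per group, blind scoring and little spread, both differences would be convincing, and you can report them with log-rank comparisons.

The result would support the conclusion that endometrial regenerative cell exosomes prolong mouse heart graft survival, and that loading the producer cells with SLAMF6 siRNA adds a substantial, sequence-dependent benefit, roughly doubling survival again, consistent with silencing of SLAMF6 in the recipients.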